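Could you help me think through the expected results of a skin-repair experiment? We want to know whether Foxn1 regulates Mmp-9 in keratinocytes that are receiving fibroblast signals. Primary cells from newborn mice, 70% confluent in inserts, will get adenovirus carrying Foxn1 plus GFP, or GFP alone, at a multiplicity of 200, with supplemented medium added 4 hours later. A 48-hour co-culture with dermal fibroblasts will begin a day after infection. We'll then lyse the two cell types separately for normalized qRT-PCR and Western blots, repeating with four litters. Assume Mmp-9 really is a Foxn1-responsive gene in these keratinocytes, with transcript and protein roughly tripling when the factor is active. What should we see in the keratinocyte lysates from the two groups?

Let's follow the timing first. We harvest about 72 hours after infection, which leaves ample time for Foxn1 to be made and for its targets to accumulate. A multiplicity of 200 could itself stimulate Mmp-9, but both groups receive that load. Viral stress would have to push expression near its ceiling to hide the response, which is unlikely if the cultures stay healthy.

Next, we should ask whether the controls already have enough Foxn1 to saturate the gene. Endogenous Foxn1 is associated mainly with keratinocytes beginning to differentiate, so a mixed primary culture should leave room for an increase.

Finally, Mmp-9 is secreted, so our lysates capture mostly protein on its way out. That can make the band faint, but the pool should still scale with synthesis unless Foxn1 also substantially speeds export, which we have no reason to expect.

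So we should see more Mmp-9 in the Foxn1 keratinocytes than in the GFP controls, with roughly three times the normalized transcript and a similar, less precisely measured increase in protein, mainly the proenzyme near 100 kDa. Incomplete transduction would reduce both ratios somewhat. That would support regulation by Foxn1 during co-culture, without establishing direct promoter binding.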